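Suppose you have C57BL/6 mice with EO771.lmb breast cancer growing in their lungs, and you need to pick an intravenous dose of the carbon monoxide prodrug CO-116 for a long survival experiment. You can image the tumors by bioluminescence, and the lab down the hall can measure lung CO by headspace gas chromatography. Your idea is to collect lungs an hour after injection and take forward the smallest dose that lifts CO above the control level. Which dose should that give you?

It may give you none, even when one of your doses works. In these mice, CO-116 can slow tumor growth while treated and control lungs both read about 9 pmol/mg at one hour. Blood carboxyhemoglobin may not clearly rise either. Probably the animal's own CO, which differs between mice by 1–2 pmol/mg, conceals a small, brief addition, though timing, handling losses or assay background could be responsible. Tissue CO does rise in NSG mice with human tumors, but you can't carry that expectation over.

So let the tumors choose. That is a workable approach, although it hasn't been shown to beat others.

First, write down your rule: advance the lowest tolerated dose with a meaningful effect on growth and a 95% confidence interval that excludes no effect.

Next, run a pilot for two to four weeks, with about six tumor-bearing mice per group, and track their weight. Start at 5 mg/kg intravenously three times weekly. Give every dose its own control group receiving the matched CO-depleted product, because that comparison separates the CO from the rest of the molecule. Run any alternative schedules concurrently, at equal weekly totals.

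Image weekly, and fit ln(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by mouse. The coefficient d is the change in growth rate, and you want its whole interval below zero. Confirm by histology. Reduced nuclear SP1 staining adds support but shouldn't pick the dose.

If you still want CO to have a say, sample early and at one hour, with a tissue-free blank and a CO-spiked homogenate. Repair the assay if either fails, and count CO as support only if it tracks response across doses. Before interpreting a flat reading, calculate 16×(standard deviation/difference)². Detecting 1 pmol/mg with a standard deviation of 1.5 takes about 36 mice per group, and you have six.

Take forward the lowest tolerated dose that meets your growth rule, even with flat lung CO.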